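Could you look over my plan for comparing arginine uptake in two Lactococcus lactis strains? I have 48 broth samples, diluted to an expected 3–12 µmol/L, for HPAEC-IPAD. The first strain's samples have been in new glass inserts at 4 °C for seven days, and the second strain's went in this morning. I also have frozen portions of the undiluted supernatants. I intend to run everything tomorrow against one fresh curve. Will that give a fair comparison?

Dilute the frozen supernatants again into polypropylene vials, and use polypropylene for standards and blanks too. Unwashed glass contributes a peak that overlaps arginine, which this column hardly retains. Expect something like half a micromole per liter at first and two to three after a cold week. Your first strain could therefore seem to take up less arginine purely because its samples waited longer. A fresh curve cannot remove that difference.

Next, test the inserts, since those estimates come from limited work with one supplier. Although people expect adsorptive loss from glass, look for a gain first. Inject pure water from both container types, fresh and after seven days at 4 °C. Express each peak as apparent arginine, b. Bias stays below 5% only where the true in-vial concentration exceeds 20b.

For the comparison itself, stay within your verified range and repeat standards to track electrode aging. Include uninoculated medium, unspiked and at three spike levels, and look for 90–110% recovery. Verify any peak from that medium using a different separation.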